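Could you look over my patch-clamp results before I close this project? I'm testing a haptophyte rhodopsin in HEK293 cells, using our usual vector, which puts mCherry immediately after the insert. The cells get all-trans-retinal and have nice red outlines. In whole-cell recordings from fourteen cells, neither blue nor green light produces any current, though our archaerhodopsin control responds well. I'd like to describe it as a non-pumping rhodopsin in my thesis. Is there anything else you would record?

Call it undetermined for now. Directly attached mCherry, or even a short epitope, could silence a pump that still outlines the cell. Patch two more constructs alongside your fusion and control. One should be untagged. Since that may reach the surface poorly, give the other an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) in place of any predicted targeting peptide, with the Kir2.1 Golgi trafficking signal between rhodopsin and mCherry. Support for this layout is narrow, so if both fail, assay untagged protein another way.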